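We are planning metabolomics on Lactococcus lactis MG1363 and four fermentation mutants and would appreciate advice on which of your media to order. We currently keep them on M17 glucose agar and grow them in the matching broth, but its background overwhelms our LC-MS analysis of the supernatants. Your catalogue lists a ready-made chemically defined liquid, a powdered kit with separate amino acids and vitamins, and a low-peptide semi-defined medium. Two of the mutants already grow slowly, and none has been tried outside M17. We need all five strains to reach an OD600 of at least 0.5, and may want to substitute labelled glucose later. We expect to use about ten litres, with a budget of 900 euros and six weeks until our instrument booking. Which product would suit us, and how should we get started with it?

I would order the powdered kit, provided its glucose is added separately, which you should confirm before buying. It offers a low background and lets you substitute labelled glucose or adjust nutrients for a struggling mutant. The ready-made liquid saves preparation, but only suits labelling if supplied without glucose. Keep the semi-defined medium as a fallback, since its peptides will still appear in your spectra.

Start with enough for one or two litres, and get a quote and delivery date for the rest from the same lot. Price the labelled glucose now, because even one litre needs about 5 g and could take much of your 900 euros. Labelling cultures of 2 to 5 mL will keep that affordable.

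Prepare the complete formulation, as MG1363 requires several amino acids and vitamins. Add 0.5% glucose, adjust to pH 6.5 to 6.8, filter sterilise, and refrigerate in the dark. Wash cells from overnight M17 glucose cultures twice, inoculate at OD600 0.05, and grow at 30°C without shaking. Follow all five strains for up to 48 hours, and judge them after two further transfers, because M17 carryover can hide a requirement.

MG1363 should comfortably exceed 0.5, but the mutants need testing. If one lags, use a larger, actively growing inoculum. If it stalls with the pH near 5, increase the buffering. Otherwise, try nucleobases at 10 to 20 mg/L each and, if absent, sodium acetate at 1 g/L, which can help mutants with altered pyruvate metabolism. Move to the semi-defined medium if these fail, and use the same final recipe for all strains.

Aim to settle the recipe and order the balance by week three, rehearse sampling in week four, and collect samples in week five. Harvest at matched OD in exponential growth where possible, spin cold, and freeze filtered supernatants at -80°C alongside uninoculated medium blanks. Show your LC-MS operator the recipe early, since MOPS and phosphate can suppress ionisation.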